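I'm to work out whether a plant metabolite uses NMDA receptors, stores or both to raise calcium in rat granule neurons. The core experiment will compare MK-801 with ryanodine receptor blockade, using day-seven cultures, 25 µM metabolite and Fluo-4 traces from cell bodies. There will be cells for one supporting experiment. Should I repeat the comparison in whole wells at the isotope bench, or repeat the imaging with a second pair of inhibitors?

What would each option leave unchanged? New inhibitors would still be assessed through the original measurement. If that step is where the error enters, every repeat carries it along, and I gain confidence without gaining evidence. Bacterial classification suffers from this when several tree algorithms are fed one flawed sequence alignment and unanimously name the wrong genus.

My inhibitors would be the algorithms, and the cell body their common input. It can overstate the share from stores: a granule cell's somatic rise can persist in MK-801 and disappear with store blockade while NMDA receptors admit substantial calcium, probably in neurites. With four inhibitors agreeing, I might rule out a real influx.

So I'll take the isotope bench. I'll add ⁴⁵Ca with the metabolite for ten minutes, wash with ice-cold calcium-free buffer plus 2 mM EGTA, lyse and count. Each blocker needs its own baseline, since MK-801 alone can lower uptake and store blockers can raise it. In the core experiment I'll also measure neurites and the entire cellular field, and I'll spread both assays over several concentrations. Evoked uptake that MK-801 blocks will count as receptor involvement even if the somata show none.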